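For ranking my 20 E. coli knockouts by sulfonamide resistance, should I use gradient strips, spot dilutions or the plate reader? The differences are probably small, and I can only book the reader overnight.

I would use spot dilutions. They let you compare all 20 strains side by side and follow them for days, which matters because sulfonamides act only after several generations of folate depletion, and partly resistant strains grow slowly. An overnight read can miss those differences, while gradient strips have coarse steps and hazy sulfonamide endpoints.

Use M9 glucose agar with only the supplements your strains need, and avoid LB, which antagonises the drug. First run the parent on a broad twofold series, say 1 to 512 µg/mL sulfamethoxazole. Then pour five or six concentrations in roughly 1.5-fold steps around its MIC, plus a drug-free control, keeping agar volume and solvent constant.

Grow the strains in the same minimal medium, adjust to an OD600 of 0.1, and make tenfold dilutions down to 1 in 100,000 in a 96-well plate. Spot 3 to 5 µL on well-dried square plates, with the parent on every plate. Incubate at 37 °C, bagged, and photograph daily for a week, since a resistant knockout can still look blank on the drug at 48 hours even if it grows normally without it. Your plates may need less time, so use the first run to see when the differences from the parent stop changing. Do three independent cultures on different days, changing the strain positions.

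Rank by the highest concentration at which the dilute spots still form colonies, using colony size to break ties. Always compare with the same strain's drug-free growth, so that a sickly knockout is not mistaken for a sensitive one. Give little weight to the densest spots, since heavy inocula grow through sulfonamides. Expect a few tiers rather than 20 distinct ranks.

For close pairs that matter, compete each against a marked parent for about 20 generations, with and without a partly inhibitory dose, and count the ratios by plating. The reader is useful if you want IC50 values, because you can grow sealed microplates in an ordinary incubator and take brief readings at 24 and 48 hours, timed for your bookings. Strips are worthwhile only as a quick check for large shifts.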